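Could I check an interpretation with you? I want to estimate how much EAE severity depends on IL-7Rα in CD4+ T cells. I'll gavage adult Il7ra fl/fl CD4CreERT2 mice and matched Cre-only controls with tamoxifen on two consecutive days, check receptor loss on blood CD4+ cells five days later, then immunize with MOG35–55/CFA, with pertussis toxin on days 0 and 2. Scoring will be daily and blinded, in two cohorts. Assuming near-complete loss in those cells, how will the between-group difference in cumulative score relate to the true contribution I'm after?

The first thing I'd ask is whether deletion stays in the cells you mean, since CD8+ T cells also depend on IL-7Rα. Constitutive CD4-Cre would hit them, because they pass through a CD4+CD8+ stage in the thymus. Your Cre, however, acts only while tamoxifen is around, and mature CD8+ cells have already switched CD4 off. Some double-positive thymocytes will recombine and later leave as CD8+ cells, but over a few weeks they add little to an adult's established pool. MOG35–55 disease is also driven mainly by CD4+ cells, so that trickle shouldn't move the scores appreciably.

Both groups share Cre, tamoxifen and the immunization, so those effects are accounted for. Deleting in adults lets the T cell pool develop normally, and blinded scoring in two cohorts guards against observer bias and an odd induction.

With near-complete loss, the difference in cumulative score should therefore be a fair estimate, within ordinary sampling error, of what IL-7Rα in CD4+ T cells contributes to severity, including its role in keeping those cells alive.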